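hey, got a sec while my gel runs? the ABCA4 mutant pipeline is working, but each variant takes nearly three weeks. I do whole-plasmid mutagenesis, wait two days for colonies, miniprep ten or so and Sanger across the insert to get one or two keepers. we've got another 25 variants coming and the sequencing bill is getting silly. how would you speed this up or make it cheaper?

I'd stop amplifying the whole plasmid and switch to cassette swaps, with whole-plasmid sequencing in place of Sanger. One or two keepers in ten is poor for point mutagenesis, and with a 6.8 kb coding region you're paying for about nine reads on every reject.

Have a look at your failed clones first. Wild type means template carryover, so drop to 1 to 5 ng and extend the DpnI digest. Scattered point mutations or primer duplications point to the PCR. Deletions or transposon insertions mean the bacteria are selecting against the insert, which is plausible with ABCA4 and would follow you into any new method. In that case, use NEB Stable at 30 °C, pick small colonies and don't let cultures overgrow.

For the swaps, group the 25 variants by region and cut a verified wild-type prep at unique sites flanking each group, ideally 1 to 2 kb apart. Gel purify each backbone once, then HiFi assemble it with either a synthetic mutant fragment or two short PCR products that overlap at the mutation by 25 to 30 bp. PCR is cheaper, while synthetic fragments save bench time at roughly $100 to $200 each. Include a backbone-only plate, and try three variants before ordering everything.

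Then run them in batches of twelve or so. Miniprep three colonies each, discard any with a wrong digest pattern, and sequence one, keeping the others in reserve. Nanopore runs about $15 a plasmid and covers the backbone too, so you only need Sanger for ambiguous calls. Even with two-day colonies, a batch should take seven to ten days.

If you lack convenient sites or keep getting rearrangements, consider a one-time recoded version with silent unique sites and fewer cryptic bacterial promoters, provided you aren't studying splicing. Routine codon optimization may not stop rearrangements, so in that case consider making the DNA as different from your current insert as the protein allows. That's no sure fix for ABCA4, so check that it survives regrowth before building on it. It's also worth getting a bulk mutagenesis quote today, since 25 variants on one template may cost less than your current sequencing and time.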